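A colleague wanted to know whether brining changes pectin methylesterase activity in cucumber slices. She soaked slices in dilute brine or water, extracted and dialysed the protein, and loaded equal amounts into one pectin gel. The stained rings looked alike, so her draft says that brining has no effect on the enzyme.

Dialysis removed the brine, and both samples then worked in identical surroundings. Salt can stimulate enzyme already present, which this comparison cannot reveal. She should extract with 500 mM KCl and divide each extract between gels containing either no added NaCl or 100 mM, matching protein and buffer volume. Wider rings with salt would indicate direct stimulation. She should also blot pectin from brined and water-soaked slices with the 2F4 antibody to look for de-esterification in the tissue. The expectation comes from Arabidopsis, so cucumber needs both checks.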